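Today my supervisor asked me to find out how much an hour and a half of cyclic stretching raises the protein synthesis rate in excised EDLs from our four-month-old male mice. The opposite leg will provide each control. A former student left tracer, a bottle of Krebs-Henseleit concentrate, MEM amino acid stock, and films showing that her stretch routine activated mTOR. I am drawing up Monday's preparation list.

I need to put DMEM with 25 mM glucose at the top and use it from mounting through labeling. Reusing her solutions would be easy, but Krebs with glucose and amino acids can let the pathway switch on while measured synthesis stays level. Her films therefore cannot vouch for the bath I need.

Only one lab's work backs this, so I will first check a few pairs for greater tracer incorporation on the stretched side. That will be my criterion for continuing, and my own blots will come from DMEM as well.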